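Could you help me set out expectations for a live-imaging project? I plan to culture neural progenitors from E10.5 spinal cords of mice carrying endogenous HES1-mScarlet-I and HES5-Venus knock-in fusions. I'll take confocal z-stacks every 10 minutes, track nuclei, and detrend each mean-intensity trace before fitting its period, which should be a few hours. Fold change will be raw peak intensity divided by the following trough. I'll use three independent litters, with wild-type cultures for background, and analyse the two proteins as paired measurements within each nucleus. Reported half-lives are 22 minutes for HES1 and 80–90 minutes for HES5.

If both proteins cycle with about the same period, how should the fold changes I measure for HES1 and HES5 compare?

HES1 should show the larger fold change, because a short-lived protein clears more completely between bursts of synthesis. For a three-hour cycle, a simple turnover model has HES1 retaining roughly two-thirds of the relative swing in its synthesis, against about a quarter for HES5. If synthesis of each varied by 50% around its mean, the peak-to-trough ratios would be roughly 2 and 1.3.

Could the different fluorophores undo that? Maturation smooths each trace, and mScarlet-I generally matures more slowly than Venus. However, rapid HES1 turnover also removes immature molecules, limiting the extra smoothing. With maturation times of tens of minutes, both relative amplitudes shrink by roughly 15–25%, far too little to erase a threefold difference. Slow maturation mainly makes HES1 dimmer, so subtract your wild-type background in each channel before taking ratios from the undetrended traces.

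With broadly comparable swings in synthesis, the expectation holds: within the same nucleus, HES1 should usually have deeper troughs and a higher fold change than HES5.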